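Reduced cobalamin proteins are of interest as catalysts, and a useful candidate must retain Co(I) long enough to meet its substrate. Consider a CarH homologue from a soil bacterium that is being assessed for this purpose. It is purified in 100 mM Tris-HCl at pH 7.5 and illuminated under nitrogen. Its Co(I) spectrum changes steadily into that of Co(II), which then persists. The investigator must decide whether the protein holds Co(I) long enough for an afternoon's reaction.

The detail that catches a specialist's eye is the Tris. In CarH, anaerobic decay to Co(II) is faster in this buffer than in phosphate, so judging the homologue from this curve could discard a usable protein. Oxygen is a less convincing suspect, because a substantial leak would carry the cobalt on to Co(III), although traces cannot be ruled out.

Evidence for the buffer effect is limited to two forms of one protein, so it must be tested in the homologue. Exchange a portion completely into 50 mM sodium phosphate with 100 mM NaCl at pH 7.5. Measure it alongside a Tris portion at equal pH, ionic strength and temperature, degassing and illuminating both alike. Monitor 388 and 475 nm, fit exponential decays to A(t) = A∞ + ΔA·exp(−kt), and compare half-lives, ln(2)/k. Verify Co(II) by EPR, and investigate any difference by varying the Tris concentration.

Judge the candidate in the better buffer, quoting that lifetime with its conditions as a lower bound. If phosphate precipitates a metal the reaction requires, screen other buffers in the same way.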